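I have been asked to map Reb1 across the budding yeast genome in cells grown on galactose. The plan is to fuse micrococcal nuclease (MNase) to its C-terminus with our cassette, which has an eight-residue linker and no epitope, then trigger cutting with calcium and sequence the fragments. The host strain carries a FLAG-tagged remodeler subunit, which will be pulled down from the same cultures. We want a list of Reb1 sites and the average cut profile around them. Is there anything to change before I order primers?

Fragment ends in these data mark where the tethered nuclease can cut, so the map depends on the fusion as well as on where the factor binds. That makes the linker worth a moment's thought. I would normally choose the 33-residue version containing 3×FLAG. Going down to eight residues buys no sharpness, and bench experience is that it sometimes leaves a fusion that does not cut. That would matter for Rap1, which needs the long version, or for a cassette meant to serve any factor.

But this is C-terminally tagged Reb1, which cuts essentially alike with either linker. FLAG is also spoken for. If I put it on Reb1, the remodeler pull-down would collect Reb1 directly. The cassette we have suits the job, so my steps are these.

1. I will tag Reb1, confirm the junction, and prepare a matching strain expressing free nuclear MNase.
2. I will permeabilize both, add calcium to 2 mM at 30°C, and stop at about 30 seconds, when peaks are reproducible and carry strong motifs. Those samples will be sequenced for site calls.
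3. I will take strong motif matches (p < 0.001), align them by strand, and average fragment ends at each base across 100 bp.
4. I will multiply the counts by genome size divided by mapped fragments, scale the control in the same way, and subtract it.
5. I will compare the flanks. Reb1 tagged at this end cuts mainly upstream, so the same sample will also show orientation.

I can skip a 20-minute digest. Any extra peaks with poor motifs would need independent validation, and this job does not call for them.

I am ordering primers for the eight-residue cassette as planned.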